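Read a Listeria typing gel quickly and you may record every "1/2b" band pattern as that serotype. Yet some strains of other serotypes have gained or lost marker genes and give identical bands. Running the PCR again returns the same wrong answer, and it takes serology or genome comparison to expose it.

Users of our cell sorters face something similar. Pitx3-eGFP, a reporter for dopamine neurons, also labels neurons with little or no dopamine machinery, so even a flawless sort gives a mixture. In each case the method faithfully follows a marker that belongs to several groups, and applying it harder cannot tell them apart.

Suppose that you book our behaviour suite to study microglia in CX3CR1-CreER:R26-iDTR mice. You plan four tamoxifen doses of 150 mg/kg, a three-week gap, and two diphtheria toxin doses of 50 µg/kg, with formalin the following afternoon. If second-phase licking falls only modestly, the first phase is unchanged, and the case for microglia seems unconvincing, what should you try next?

Adding toxin or mice would be like rerunning the gel. Your shared marker is CX3CR1, and the counterparts of the mistyped strains and extra neurons are dorsal root ganglion macrophages. The gap spares monocytes and skin macrophages, but leaves these pain-promoting cells vulnerable. Even your modest effect would probably combine their loss with that of microglia.

An independent identifier resolves the other two cases, whereas here staining alone would only reveal the damage. We therefore advise changing the day as well. Keep your doses, and give formalin three days after the last one. By then ganglion macrophage numbers have recovered, though their function is less certain, and spinal microglia remain largely absent.

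Do not treat the unchanged first phase as evidence of selectivity, since depleting macrophages can also spare it. Bring us tissue from the tested mice and toxin-treated controls, for Iba1 counts in dorsal horn and lumbar ganglia and F4/80 counts in paw skin.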